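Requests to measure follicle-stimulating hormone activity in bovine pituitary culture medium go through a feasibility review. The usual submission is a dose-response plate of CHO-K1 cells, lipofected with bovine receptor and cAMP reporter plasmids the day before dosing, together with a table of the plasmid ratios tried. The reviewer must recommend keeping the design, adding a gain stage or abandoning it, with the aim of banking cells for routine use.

1. Do not reject or amplify a design on this plate. Transient expression can put EC50 more than a hundred times too high, even when maximal induction looks good.
2. Do not accept the ratio table as a remedy. Dosing changes average expression, while the suspected problem is variation from cell to cell.
3. Request a pool with the receptor integrated, because this is where most of the improvement is likely. Deliver a selectable Sleeping Beauty receptor construct with transposase, then select for about ten days. Confirm that untransfected controls die.
4. Supply the reporter and test vehicle and a full hormone dilution series in triplicate for about 24 hours. Include matched transient and receptor-free wells, since the effect has limited documentation and may differ in CHO-K1 cells.
5. Fit Hill curves with both plateaus and compare log EC50 between formats over independent runs. Also require graded target responses above the vehicle mean plus three standard deviations, because a low EC50 does not guarantee detection.
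6. Screen a few dozen clones for banking. Approve a gain stage only if these also fail.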